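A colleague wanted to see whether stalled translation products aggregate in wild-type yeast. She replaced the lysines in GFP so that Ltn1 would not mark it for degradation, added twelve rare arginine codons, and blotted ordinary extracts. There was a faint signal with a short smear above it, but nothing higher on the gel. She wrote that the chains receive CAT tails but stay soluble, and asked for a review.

The conclusion is premature. Removing lysines permits tailing, but lysine-free GFP accumulates poorly, possibly through misfolding, and this reporter can hide aggregation in plain extracts. She should switch to a carrier that tolerates the substitutions: HA-tagged Protein A ZZ domain, with every lysine changed to arginine, stalled on an mRNA cut by a hammerhead ribozyme. First she should check that stop-codon versions with and without lysines give similar bands. Then she should look for a smear far above the tails. Keep carrier and ribozyme together, since their separate contributions are unknown.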